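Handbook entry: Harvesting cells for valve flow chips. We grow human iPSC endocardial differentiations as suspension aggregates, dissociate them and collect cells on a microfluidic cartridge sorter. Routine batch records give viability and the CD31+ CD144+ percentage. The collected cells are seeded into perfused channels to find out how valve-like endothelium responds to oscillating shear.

1. Stain for viability, CD144, LEPR and CLDN5. The routine markers also capture vascular endothelium, which would contribute its own shear response.
2. Use antibodies that bind outside the cell, and include live vascular cells as a control. Reagents against the CLDN5 tail give false negatives on intact cells.
3. Gate viable CD144+ singlets and run fluorescence-minus-one controls on this instrument, because background determines where both subtype cutoffs belong.
4. Send LEPR+ CLDN5− cells to collection. This is the essential step, as it retains endocardium, including valve, and removes vascular cells. Never replace LEPR with NPR3, which would keep chamber cells and lose valve cells.
5. Recover CLDN5+ cells from another aliquot and log their frequency. They supply matched vascular chips, and their share can vary between batches.
6. Pilot every new line with qPCR, since evidence for the sort is still thin. Look for CDH5 in both fractions, higher ART4 in the target and higher A2M in the comparator.
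7. Label chips "endocardial-enriched", because the cells are fetal-like and chamber endocardium also passes the gate.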